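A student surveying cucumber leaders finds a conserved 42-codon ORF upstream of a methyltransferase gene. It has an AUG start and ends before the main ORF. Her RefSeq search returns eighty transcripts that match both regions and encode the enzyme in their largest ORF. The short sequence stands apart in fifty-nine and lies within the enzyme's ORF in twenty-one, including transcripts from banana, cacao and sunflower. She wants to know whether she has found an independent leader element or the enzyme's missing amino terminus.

Mixed records arise when alternative splicing or annotation errors join two coding regions in some transcripts and separate them in others. This happens to true amino termini, but also to regulatory upstream ORFs, which can appear fused in approximately a quarter of homologs throughout flowering plants. The distance between banana and sunflower therefore cannot decide the matter.

The student should calculate the fusion ratio, fused / (fused + separate), which is 21/80, or about 0.26. She should then score established regulators in the same RefSeq release. Rejecting ratios of at least 0.3 is appropriate if those controls all survive. Her candidate falls just short of rejection, where both explanations remain plausible and the calibration depends on a single regulatory family.

She should next confirm conservation of the same peptide region in three or more orders and a median pairwise Ka/Ks below 0.5, taking one sequence from each order. If these hold, she should record the candidate as ambiguous. A conservative catalogue may omit it, but it still deserves a reporter test of whether changing its peptide relieves repression.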